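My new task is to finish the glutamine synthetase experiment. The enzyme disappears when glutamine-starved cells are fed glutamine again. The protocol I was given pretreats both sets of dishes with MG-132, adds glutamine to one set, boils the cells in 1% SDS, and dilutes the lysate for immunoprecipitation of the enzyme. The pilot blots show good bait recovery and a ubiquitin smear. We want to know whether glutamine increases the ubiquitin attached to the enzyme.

An inhibitor in every dish would concern me if I were looking for binding partners. It can weaken a real association even as bait recovery improves, and I would then need a brief stimulus without it before trusting a negative.

These samples, however, are boiled in SDS. Noncovalent partners are deliberately stripped away, and what I am measuring is ubiquitin covalently joined to the enzyme. There is no partner recovery to protect. MG-132 keeps the modified molecules from being destroyed before I can see them, which is just what this question needs.

I will follow the protocol with MG-132 in both arms. I will include N-ethylmaleimide to block deubiquitinases, dilute the SDS to about 0.1% before adding antibody, and run control IgG on lysate from glutamine-fed cells. Then I will blot for ubiquitin and glutamine synthetase, subtract background from the smear, and divide by recovered enzyme. If that ratio rises reproducibly with glutamine, I will report increased ubiquitination.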